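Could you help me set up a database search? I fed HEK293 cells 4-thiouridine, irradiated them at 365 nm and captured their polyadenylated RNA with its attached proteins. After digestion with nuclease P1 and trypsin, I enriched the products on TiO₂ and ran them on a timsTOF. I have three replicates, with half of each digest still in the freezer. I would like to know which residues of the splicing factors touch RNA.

Your most important setting is a single nucleotide carrying two phosphates. P1 leaves 5′-monophosphates, so one phosphate per nucleotide seems sufficient, yet the diphosphate can be the commonest adduct in this preparation. A search without it misses those peptides without warning, even if it includes intact dinucleotides.

1. Enter the diphosphate, C9H12N2O11P2 (+385.9916 Da), and the monophosphate, C9H11N2O8P (+306.0253 Da). Both have lost H₂S on crosslinking.

2. Run a pilot that adds the monophosphate extended by C, U, A or G (+611.0666, +612.0506, +635.0778 and +651.0727 Da), plus variants with extra HPO₃ (+79.9663 Da) or retained H₂S (+33.9877 Da). Keep only additions that match convincingly, because surplus options increase false matches.

3. Make the adducts cleavable. Try the whole adduct, its phosphate-loss products, the base (+94.0167 Da) and nothing as fragment remnants. Choose the set giving the most spectrum matches at 1% false discovery rate.

4. Allow attachment to any residue and at least two missed cleavages, since most crosslinked peptides are incompletely cut.

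5. Leave protein phosphorylation out of this search. A phosphopeptide with the monophosphate weighs exactly the same as the plain peptide with the diphosphate, so look for several fragments showing unphosphorylated serine, threonine and tyrosine.

6. Treat some frozen digest with lambda phosphatase, which acts poorly on nucleotides, then enrich and run it as before. Verify in a separate search that ordinary phosphopeptides fall sharply. Diphosphate matches should persist if the extra phosphate is on the nucleotide. If they vanish, suspect phosphopeptides. Each site still needs its own fragment evidence.

The evidence for this adduct's dominance is limited to yeast work from one laboratory, and its origin is unproven, so tally the adducts in your own replicates.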